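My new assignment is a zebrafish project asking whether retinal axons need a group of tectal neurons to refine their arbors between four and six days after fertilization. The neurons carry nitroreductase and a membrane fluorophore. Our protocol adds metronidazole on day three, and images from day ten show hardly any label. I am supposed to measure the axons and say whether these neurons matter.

First I need to know what was still there on days four to six. Triggering death does not immediately remove a surface that axons can touch. In the pupal fly brain, Hid can leave about half the membrane signal two days after onset despite nearly complete adult loss. That estimate is thinly supported, and fish may clear cells much faster, so I must measure our own lag.

I will compare the current treatment with an earlier one, provided the enzyme is already expressed. Treated fish and untreated siblings will be fixed on days four, five, six and ten. Within a matched tectal region and depth, I will divide mean membrane signal by mean neuropil stain. One minus the ratio of the treated average to the same-day control average gives the fraction lost.

The best schedule will leave least during refinement without disrupting tectal layers or axon arrival. Fluorescence includes debris, so distinguishing slow death from slow clearance would take soma counts. Normal arbors would tell me little if they formed among persisting membranes.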